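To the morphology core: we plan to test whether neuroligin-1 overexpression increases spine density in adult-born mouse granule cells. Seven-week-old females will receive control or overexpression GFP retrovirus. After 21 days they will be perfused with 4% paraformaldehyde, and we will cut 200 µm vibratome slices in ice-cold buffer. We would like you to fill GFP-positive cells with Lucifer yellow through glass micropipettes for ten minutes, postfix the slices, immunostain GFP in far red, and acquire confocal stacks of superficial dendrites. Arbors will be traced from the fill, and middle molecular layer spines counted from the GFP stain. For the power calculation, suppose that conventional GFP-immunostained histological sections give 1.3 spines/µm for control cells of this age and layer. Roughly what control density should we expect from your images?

The figure of 1.3 spines/µm comes from fixed, GFP-immunostained sections, so I need to know whether this preparation changes either the spines present or the fraction I can see.

Cutting 200 µm slices in ice-cold buffer and approaching cells with pipettes resembles acute slice work, where chilling and recovery can cause spines to retract and then regrow in excess. But that requires living tissue. These mice are perfused with 4% paraformaldehyde before cutting, so the spines are already fixed. For the same reason, ten minutes with a pipette should not wash out GFP as whole-cell recording might, because the protein is crosslinked in place.

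Could the fill reveal more spines? A bright dye can expose thin protrusions that a weaker label misses, but here Lucifer yellow is used only for tracing. Spines are counted from the GFP stain, as in the reference, and Lucifer yellow should contribute very little under far-red excitation. Far red does give somewhat poorer resolution, which could merge close neighbors. With an average of roughly 0.8 µm of dendrite per spine, I would expect only a small loss with a high numerical aperture objective.

Thickness is the other difference. Antibody penetration and image quality can deteriorate in the middle of a 200 µm slice, but superficial dendrites lie at depths comparable to those in ordinary sections. Shrinkage would alter density per unit length if only one preparation were dehydrated or cleared, and nothing here indicates that. Finally, spine density rises steeply around 21 days, but the reference is matched for age and layer. That may add variation between cells and animals without giving me a reason to move the mean.

I would expect about 1.3 spines/µm in controls and would use that value unadjusted in the power calculation. I am fairly confident there will be no large systematic shift from this preparation.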